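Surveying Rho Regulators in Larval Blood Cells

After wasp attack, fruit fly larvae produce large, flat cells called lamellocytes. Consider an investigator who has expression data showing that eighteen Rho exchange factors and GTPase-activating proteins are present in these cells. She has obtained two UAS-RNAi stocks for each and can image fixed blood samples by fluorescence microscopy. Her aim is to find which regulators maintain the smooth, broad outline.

The most consequential choice is the driver. Cross the stocks to Tep4-Gal4 (Bloomington 76750). Its reputation as a progenitor line obscures its activity in lamellocytes, where it can deplete protein while sparing plasmatocytes. The familiar markers atilla-Gal4 and msnF9-Gal4 begin only at differentiation, and atilla-Gal4 is also weaker, so real regulators could be missed. HmlΔ-Gal4 is silent in lamellocytes.

Next, choose controls that suit the cell. Cdc42, Rac2 or frl knockdown produces star-shaped lamellocytes. WAVE or Arp2/3 knockdown leaves them looking normal and would make a working screen appear to have failed. Luciferase RNAi supplies the negative control.

Rear the crosses at 25°C and bleed infested third instars, avoiding prepupae. Allow one hour of spreading on glass coated with 0.5 mg/ml concanavalin A, then fix and stain with phalloidin and anti-Atilla. Score area, dorsal ruffles and circularity, defined as 4π × area / perimeter².

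Depletion is established only for Frl and WAVE. Before dismissing another target, look for loss of its antibody signal in lamellocytes beside plasmatocytes that retain it.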